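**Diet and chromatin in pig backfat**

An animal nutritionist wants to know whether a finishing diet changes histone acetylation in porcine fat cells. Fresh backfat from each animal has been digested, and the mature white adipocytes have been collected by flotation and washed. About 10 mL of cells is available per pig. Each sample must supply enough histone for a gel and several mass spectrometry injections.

Homogenize the whole cells in sulfuric acid, and deal with the fat afterwards. The conventional sequence, in which nuclei are purified before extraction, gives low and erratic recovery from mature adipocytes. Omitting that stage can be expected to double or triple the protein obtained. The product remains rich in histones because most nonbasic proteins are insoluble in acid, and a cell that is over 95% fat probably has little cytoplasmic protein to contribute.

Drain off the medium and add 0.33 M (0.66 N) H₂SO₄. The best proportion is unsettled, but a volume equal to the packed cells is a reasonable start. Only water dilutes the acid, so leave fat out of the calculation:

Final molarity = added molarity × acid volume / (acid volume + residual aqueous volume).

Thus, 10 mL of acid and 1 mL of trapped medium give 0.30 M.

Break the cells at once with five strokes of a Dounce homogenizer. Centrifuge at 250 × g for 10 minutes and discard only the oil. Histones may lie in either the sediment or the watery layer, so mix these together, move them to a fresh tube and rotate slowly at 4°C for 2 hours. Centrifuge for an hour at 100,000 × g and 4°C, validating any slower spin before adopting it. Recover protein from the supernatant with 25% trichloroacetic acid.

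Plan on around 100 µg by Bradford assay. Histones should account for some 60–70% of Coomassie staining, although comigrating globins, fatty acid binding protein and ribosomal proteins can inflate this estimate. Add chromatography if greater purity is required.

These expectations rest on limited experience with human subcutaneous cells and may not hold for pigs, frozen samples or intact tissue. Split a pilot sample across several acid volumes, then immunoblot each extract beside the same cell equivalent of unextracted material. Aim to recover nearly all H3 and at least 70% of H2B.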